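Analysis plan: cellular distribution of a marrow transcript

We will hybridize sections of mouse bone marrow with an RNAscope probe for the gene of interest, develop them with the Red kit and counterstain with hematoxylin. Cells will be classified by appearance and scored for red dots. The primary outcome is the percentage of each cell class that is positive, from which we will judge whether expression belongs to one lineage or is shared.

Positive and negative calls will be made in fluorescence, since the red product can be seen through a TRITC/Cy3 filter without restaining. For Tgfb1 in decalcified, paraffin-embedded mouse marrow, brightfield makes expression look largely confined to strong expressers such as megakaryocytes, although fluorescence shows signal in most cells. A similar loss with our target would distort the primary outcome.

Each field will be photographed in brightfield and then on the widefield fluorescence channel, exposed for weak dots. A shorter exposure will be added where bright cells saturate. A matched dapB section will be captured at identical settings, because some additional signal could be autofluorescence or nonspecific deposit. Diffuse signal, or signal shared with the green channel, will be treated as suspect.

As a starting point for counting, we will transfer brightfield cell outlines to the fluorescence image and choose a dot threshold that fewer than 1% of dapB cells pass. Signal strength will be tabulated apart from percent positive.

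We will enter a cell as "not detected" only if it falls below that threshold and a positive-control probe shows preserved RNA.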